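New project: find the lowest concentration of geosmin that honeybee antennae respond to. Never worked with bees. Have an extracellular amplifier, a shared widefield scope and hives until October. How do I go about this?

Use electroantennography (EAG), which suits your amplifier and takes only days to learn on bees. You'll want a high-impedance input, about 100-fold gain and a passband from DC or 0.1 Hz to about 50 Hz. Check this first, because spike filters remove the slow response.

Have the beekeeper help you collect departing foragers, wear a veil, and agree a plan for allergic reactions to stings. Chill each bee until just still, cut off an antenna, snip the very tip, and mount it between saline-filled glass electrodes with chlorided silver wires. Keep it in humidified, charcoal-filtered air at about 500 mL/min. Practise with 1% 1-hexanol until responses are repeatable, typically around a millivolt. If antennae fade too quickly, record from harnessed bees instead.

Make tenfold geosmin dilutions in mineral oil from 10^-8 to 10^-2, checking the stock first because it is often sold dilute in methanol. Put 10 µL on filter paper in a separate Pasteur pipette for each dose, and give 1 s puffs a minute apart, working upwards with total flow constant. Repeat each dose three times, interleave oil blanks, and bracket the series with hexanol to correct for rundown. Geosmin clings to everything, so keep the stock in another room and sniff your blanks, since your nose is an excellent contamination detector.

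After a pilot, use half-log steps around the apparent threshold in 15 to 20 bees from at least three hives, one antenna each. Define threshold beforehand as the lowest dose that reliably exceeds the paired blank, but test the full range in case the curve isn't monotonic. Report it as an EAG threshold at that source loading, since airborne concentration needs separate calibration.

EAG can miss a few very sensitive neurons. If that matters, follow up with antennal lobe calcium imaging on the widefield, or proboscis extension conditioning to test what bees perceive. Aim to finish collecting by September, before foraging drops.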